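Wall-binding proteins can swamp a bacterial envelope complex in the centrifuge pellet, even after the intact cells were treated with wall-digesting lysozyme. Wall that the enzyme couldn't reach probably survives and tethers them into sedimenting particles.

Bacteria in catheter pieces implanted under rodent skin can similarly survive a good antibiotic, probably because tissue plugs the tube. Both treatments seem to miss enclosed material, and would do so in every repeat.

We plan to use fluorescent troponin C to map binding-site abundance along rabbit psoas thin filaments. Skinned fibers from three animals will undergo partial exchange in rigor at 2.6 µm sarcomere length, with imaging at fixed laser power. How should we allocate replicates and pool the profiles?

Troponin C is the applied agent here, and filament overlap the possible enclosure. Label can be brighter in the I-band, probably through easier entry, so replication could give a precise but false shortage of A-band sites. Laboratories disagree, so check locally. Catheters can be split, but this lattice must stay intact.

1. Record each fiber's length during exchange, and pool only matching lengths.
2. Before fixing replicate numbers, compare uniform and zonal density fits in a pilot, including measured blur and initially 10% nonspecific binding.
3. Report densities as incorporation, without equating them to site abundance.
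4. Base structural comparisons, and their sample sizes, on intensity-normalized probe orientation from polarized imaging, which should be flat in relaxed fibers.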